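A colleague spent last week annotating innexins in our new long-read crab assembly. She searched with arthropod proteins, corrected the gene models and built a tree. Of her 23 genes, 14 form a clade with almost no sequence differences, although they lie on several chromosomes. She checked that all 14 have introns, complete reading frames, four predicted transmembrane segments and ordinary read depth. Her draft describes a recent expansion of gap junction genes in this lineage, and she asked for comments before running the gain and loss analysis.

Her checks are sensible, but genes inside a large integrated DNA virus could pass every one. Such viruses can carry host-like genes with introns and intact motifs, and each insertion adds another gene model. Depth looks normal because every copy really exists. The draft first needs to establish what unit is repeated and whether that unit also occurs about 14 times.

She should compare the loci with available endogenous virus and repeat sequences, then align their flanks with each other. This is the most informative check. Similarity running through neighboring genes suggests a larger element and should not be dismissed as uncollapsed haplotypes.

If the element is unknown, she should collect genomic BLASTN matches to the shared region, build a consensus and extend it in both directions until it ends, aiming for three supporting loci throughout. It may span hundreds of kilobases. Keeping only virus-like contigs could discard the very region that holds the innexin.

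Next she should annotate the consensus, allowing spliced genes, and look for viral polymerase, capsid and envelope genes. Both protein and profile searches are needed, since amino acid identity can be below 30%.

She can then map the consensus back, choosing a cutoff from the observed identities. Total nonoverlapping matched length divided by consensus length estimates the element's copy number, and half the number of element-host junctions provides a cross-check. A value near 14 would be suggestive, but each innexin must still be located inside a match.

Any virus-borne copies should be listed separately and removed from host gains and losses, with ambiguous fragments marked unresolved. If all 14 are viral, her family shrinks from 23 to at most nine. The comparison species need the same screen, since their viral loads may differ greatly. Copies in ordinary host sequence can then be assessed for allelism and duplication.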